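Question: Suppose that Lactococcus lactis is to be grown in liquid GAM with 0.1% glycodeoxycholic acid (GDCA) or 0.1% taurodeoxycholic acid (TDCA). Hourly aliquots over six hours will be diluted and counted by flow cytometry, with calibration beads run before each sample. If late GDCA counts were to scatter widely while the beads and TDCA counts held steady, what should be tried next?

Model answer: Instrument drift is the natural suspect, but steady beads argue against it.

Trouble that appears late in just one mixture points to a change in that mixture. Wherever a medium loses its fluidity, aliquots cease to reflect the whole vessel, whichever instrument reads them. Here, counts could be inflated or depressed and be mistaken for growth or lysis.

In lactobacillus cultures, GAM containing 0.1% GDCA can slowly become solid, while 0.05% allows six hours of sampling and TDCA is usable at 0.1%. The evidence is scant and the cause undetermined, so the same behaviour with Lactococcus needs checking. Set up GDCA at both concentrations, with and without cells, and tilt and pipette hourly for six hours. If only the 0.1% tubes thicken, discard counts from that condition and repeat at 0.05%, leaving TDCA unchanged. If the 0.05% tubes thicken too, lower the dose again and retest.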